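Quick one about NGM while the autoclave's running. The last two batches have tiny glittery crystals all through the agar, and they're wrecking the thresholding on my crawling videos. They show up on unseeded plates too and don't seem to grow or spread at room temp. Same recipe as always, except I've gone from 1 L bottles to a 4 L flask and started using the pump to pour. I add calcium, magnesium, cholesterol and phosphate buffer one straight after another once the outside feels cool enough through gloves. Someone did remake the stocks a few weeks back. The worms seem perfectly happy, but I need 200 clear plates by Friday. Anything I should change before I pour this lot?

It's most likely calcium phosphate precipitating because the 4 L flask is much hotter inside than it feels.

1. Cool to 55°C in a water bath, allowing about an hour, then stir and check the agar with a sterile thermometer.
2. Keep stirring while adding each supplement, leaving a minute between them. Add phosphate last and slowly, to avoid concentrated pockets.
3. Check the remade stocks, or borrow trusted ones. Per litre, use 1 mL each of 1 M calcium chloride and magnesium sulfate, and 25 mL of 1 M potassium phosphate at pH 6.0. Measure that pH now, since a high value encourages crystals.

Check plates under your video lighting tomorrow. If they still glitter, repour from 1 L bottles with fresh stocks.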